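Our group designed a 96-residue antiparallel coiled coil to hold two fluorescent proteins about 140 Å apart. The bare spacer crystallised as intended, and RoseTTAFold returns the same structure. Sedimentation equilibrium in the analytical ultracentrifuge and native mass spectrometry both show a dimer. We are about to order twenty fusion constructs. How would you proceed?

Hold the order until you have measured the spacer's shape. Both of your instruments counted chains, and the count stays at two if each chain bends into a hairpin and the pair forms a stubby four-helix bundle. Because helical packings differ little in energy, software and crystal growth can settle on the same form while another prevails in buffer.

Send the bare spacer for small-angle X-ray scattering coupled to gel filtration, at a concentration where the dimer dominates. Leave off the fluorescent proteins, which would obscure its dimensions.

Calculate the pair-distance distribution and see where it falls to zero. Next, fit intensity I against scattering vector q with ln[qI(q)] = constant − q²Rc²/2, using the straight stretch below qRc ≈ 1.3.

Your design should be near 145 Å long, with a cross-sectional radius Rc of roughly 8–9 Å. Something near 70 Å with a radius of 10–14 Å points to hairpins. These radii are rules of thumb, so also fit complete versions of both models to the full profile. Order the fusions if the extended one passes.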